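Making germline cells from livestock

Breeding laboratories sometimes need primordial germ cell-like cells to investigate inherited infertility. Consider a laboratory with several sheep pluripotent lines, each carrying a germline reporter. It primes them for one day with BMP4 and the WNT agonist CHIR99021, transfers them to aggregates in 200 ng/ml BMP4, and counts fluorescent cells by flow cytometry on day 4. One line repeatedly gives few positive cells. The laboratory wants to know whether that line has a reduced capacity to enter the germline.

A single dose cannot answer this question. Germline specification depends on BMP, but cells primed with BMP4 and a WNT agonist may need no further supply, and in some lines a second dose is inhibitory. An apparently defective line may perform well once BMP4 is left out of its aggregate medium.

To find out, hold priming constant and aggregate each line in 0, 10, 40 and 200 ng/ml BMP4. Zero is a candidate working condition and receives full replication. Define the negative population with undifferentiated cells and cells lacking the reporter. Using BMP4-free aggregates for this purpose would classify any germ cells within them as background.

For each dose, record the positive fraction and calculate:

Yield = positive fraction × live cells per aggregate.

Select on both measures, allowing for a curve that declines from its first point. Verify that sorted cells express SOX17, TFAP2C, POU5F1 and NANOS3, with lowered SOX2.

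The evidence for this inhibition is narrow and may not extend to sheep, so repeat the titration for every line. It gives no reason to omit aggregate BMP4 when priming lacks it.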